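An unstained root nodule may be full of bacteria that once carried a colour marker. Some wild Rhizobium strains lose the marker plasmid while multiplying without antibiotic, so scoring at harvest understates their success.

Integrated HIV reporter copies also grow scarcer in dividing T cells, probably because cells that express them lag behind. A late count can therefore misrepresent how many copies originally went in. Both measurements rely on a genetic record that fades as the population grows.

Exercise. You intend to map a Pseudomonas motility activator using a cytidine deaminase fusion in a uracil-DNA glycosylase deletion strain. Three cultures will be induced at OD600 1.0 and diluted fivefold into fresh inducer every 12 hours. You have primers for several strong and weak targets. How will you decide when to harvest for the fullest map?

Solution. The record here consists of edits, which must persist through about 2.3 generations per passage. Unlike plasmids, they stay put, but like active viral copies they may hold their carriers back. Without new editing, a 20% growth deficit would turn 30% edited cells into 11% in nine generations. Faint targets could disappear altogether.

Editing can indeed decline across promoters while induction continues, probably for this reason. The peak can come at about 24 hours, but that cannot be calculated from inheritance, so measure it. Bank pellets at 12, 24, 36 and 48 hours, score each promoter's most edited base on Sanger traces, and sequence all three cultures from the best time at about 100-fold coverage.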